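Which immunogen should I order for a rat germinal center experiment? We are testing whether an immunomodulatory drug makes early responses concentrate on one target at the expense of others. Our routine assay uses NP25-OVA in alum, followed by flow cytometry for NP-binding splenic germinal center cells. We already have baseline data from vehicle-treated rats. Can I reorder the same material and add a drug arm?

**Best answer:** Use two lighter conjugates with opposite dominance, and add an OVA tetramer stain. At 25 haptens per carrier, avidity favors NP cells so heavily that few competitors are likely to remain. Your drug could sharpen dominance and barely change the NP percentage.

Start near 3 and 9 NP per OVA. Those values come from mice, where the evidence covers one gene at day 8, so pilot each batch in untreated rats. You need OVA binders ahead with one conjugate and NP binders ahead with the other, with the minority clearly above background.

Next, run drug and vehicle groups on both. Measure each specificity within your validated rat germinal center gate, using separate tubes if the probes share a fluorophore. Calculate OVA/NP per rat for the lighter conjugate and NP/OVA for the heavier. A drug that strengthens dominance should raise both ratios. If it always favors NP, suspect something specific to that antigen or its repertoire.

Show both frequencies, their sum and total germinal center size too, since composition can change at constant size.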